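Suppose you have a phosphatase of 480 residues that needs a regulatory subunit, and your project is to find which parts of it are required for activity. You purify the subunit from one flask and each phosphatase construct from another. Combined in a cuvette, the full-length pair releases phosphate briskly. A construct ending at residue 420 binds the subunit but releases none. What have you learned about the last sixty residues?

You have learned only that they matter when the proteins meet late. The subunit may double as a chaperone, covering a sticky patch. With its tail, the phosphatase can perhaps recruit help and recover. Without it, help may have to be there from birth. Notice that both of your controls would pass anyway.

So co-express the truncation itself with the subunit, and do likewise for full length. Purify through an N-terminal tag on the phosphatase, gel filter away aggregates, and quantify both chains. At matched enzyme concentrations, add subunit until the rate stops climbing. Run your mixtures alongside, with subunit alone and a co-expressed dead mutant as blanks, and express each rate as a fraction of full length made by that route.

If the truncation now works, catalysis does not need those residues, though a cell still might. If a clean, soluble complex stays inactive, they probably are required. We have little evidence on how often rescue happens, and chaperoning is an inference, which is why you compare the routes for every construct.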